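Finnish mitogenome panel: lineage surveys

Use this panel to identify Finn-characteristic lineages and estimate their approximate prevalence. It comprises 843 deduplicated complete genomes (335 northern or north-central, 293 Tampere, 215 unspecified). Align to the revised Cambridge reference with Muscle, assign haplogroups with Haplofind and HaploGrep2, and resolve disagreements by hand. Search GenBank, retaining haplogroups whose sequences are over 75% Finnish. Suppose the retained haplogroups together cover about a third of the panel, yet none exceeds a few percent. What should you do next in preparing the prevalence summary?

Imagine our summary turns out wrong even though the alignment is clean and both haplogroup callers agree. Those checks tell us what each genome is, but cannot tell us whether we sampled the right people. About 40% of the panel is northern or north-central, 35% is from Tampere and a quarter is unplaced, so regional imbalance is the first place we would look.

How much could it move the answer? As a rough illustration, suppose we overweight the north by 20 percentage points, and the retained lineages together are 15 points commoner there than elsewhere. Our total shifts by only 3 points. To move it by 10, we would need a regional gap of about 50 points. That is implausible for a sum of many uncommon lineages, whose local excesses and deficits will partly offset one another, and we have no dominant founder lineage carrying the total. An individual local lineage could be appreciably overstated, but it would remain uncommon.

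We might also wonder about the GenBank threshold, since the Finnish share depends on how heavily neighbouring populations have been sequenced. A few borderline haplogroups could change status, but each contributes little, so many would have to change together to alter the picture. We simply define Finn-characteristic by that criterion, without implying exclusivity to Finland.

So we go ahead and tabulate each retained haplogroup's count and percentage out of 843, counting each genome once in the total where clades nest. We report that these lineages together make up about a third, roughly 280 genomes with a sampling margin of about 3 percentage points, while none exceeds a few percent. We state the regional composition and search date alongside. An approximate prevalence summary needs no reweighting or new sampling first.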